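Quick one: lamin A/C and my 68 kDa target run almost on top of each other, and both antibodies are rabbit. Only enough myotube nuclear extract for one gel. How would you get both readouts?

I'd probe sequentially, target first, because lamin is abundant and tolerates stripping better.

1. Run an 8% gel well down to spread lamin C (about 65 kDa) and lamin A (about 74 kDa), and transfer to PVDF.
2. Image a total protein stain before blocking, so you have a loading control whatever happens.
3. Probe for your target and collect all the ECL exposures you need.
4. Strip for 30 minutes at 50 °C in 62.5 mM Tris pH 6.8, 2% SDS and 100 mM β-mercaptoethanol, then wash thoroughly and reblock.
5. Apply secondary alone and develop to confirm the signal is gone, then probe for lamin.

If lamin is only your nuclear marker, it's easier to run a 4 to 20% gel, cut the membrane near 35 kDa and probe the bottom for histone H3. If you need lamin itself and can borrow a mouse antibody, two-colour fluorescence gives you both without stripping.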